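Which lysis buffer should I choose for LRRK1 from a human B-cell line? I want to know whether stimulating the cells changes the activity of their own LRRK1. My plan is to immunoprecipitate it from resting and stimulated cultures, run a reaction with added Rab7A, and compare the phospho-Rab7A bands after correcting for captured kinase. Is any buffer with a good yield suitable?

Those bands are produced by enzyme that has already been through lysis and washing, so yield alone is a poor guide. For GFP-LRRK1 in HEK293 cells, 1% Triton X-100 and 0.3% CHAPS capture comparable amounts, yet the Triton material phosphorylates Rab7A less well. That difference hasn't been established in B cells, but CHAPS is inexpensive, and both endogenous and stimulated LRRK1 remain active after lysis in it. Extract both cultures with 0.3% (w/v) CHAPS, add phosphatase inhibitors at lysis, and keep every solution free of Triton.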